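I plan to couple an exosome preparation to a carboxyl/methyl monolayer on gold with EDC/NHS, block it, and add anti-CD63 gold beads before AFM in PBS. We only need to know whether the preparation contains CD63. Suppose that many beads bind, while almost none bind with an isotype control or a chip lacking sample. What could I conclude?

You are inspecting soft particles after bonding them down, which can alter their form and which of them remain. This surface flattens exosomes and gives about half the volume-equivalent diameter seen on poly-L-lysine/glutaraldehyde mica, possibly through rupture or selective capture. That would mislead anyone who needed sizes or proportions.

Your question is only about presence, though. Flattening, breaking or losing vesicles cannot create CD63, and the protein on a fragment still came from your preparation. With those controls, and a validated antibody, you could conclude that CD63 is there. Run the experiment on the gold chips as planned and report the positive result.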